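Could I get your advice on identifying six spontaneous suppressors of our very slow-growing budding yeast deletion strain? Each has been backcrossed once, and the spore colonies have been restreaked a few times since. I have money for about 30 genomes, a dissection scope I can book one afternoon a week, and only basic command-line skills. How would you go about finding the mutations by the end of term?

I'd sequence the six original suppressors and pools of fresh segregants. Your restreaked spores are risky material, because a very sick strain readily picks up new suppressors, particularly in the supposedly unsuppressed controls.

1. This week, freeze everything and go back to the earliest stocks. Send the six original isolates, the deletion parent and the backcross parent for sequencing at 40 to 50× with paired 150-base reads. That uses eight genomes.

2. Resporulate the backcross diploids, or remake them. Dissect about 20 tetrads per suppressor, aiming for two crosses per afternoon. If the cross was to wild type, score the deletion marker and expect about half the deletion spores to be suppressed by a single unlinked mutation.

3. Photograph the dissection plates and score colony size there, before faster variants take over. Freeze the spores promptly.

4. For each suppressor, pool equal amounts of cells from 10 to 15 suppressed deletion spores, grown separately and briefly. These six pools bring you to 14 genomes. Add unsuppressed pools where you can collect enough cells, and reserve the rest for repeats.

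5. Use Galaxy in a browser to run BWA-MEM, FreeBayes and SnpEff, with pooled settings for the pools. Look for variants absent from both parents, present in the original suppressor and near 100% in its pool. Unlinked passengers should be near 50%. Inspect candidates in IGV and plot chromosome coverage, since extra chromosomes are common suppressors.

6. Confirm by Sanger sequencing individual spores, then recreate the best mutations in a heterozygous deletion diploid and dissect. Order primers as soon as the first genomes arrive. Two independent hits in one gene deserve priority.

If scope time runs short, random spore analysis works when you can select haploids carrying the deletion. If the original isolates are gone, sequence three suppressed spores per cross and look for shared variants. Allow about ten weeks, and check sequencing turnaround now.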